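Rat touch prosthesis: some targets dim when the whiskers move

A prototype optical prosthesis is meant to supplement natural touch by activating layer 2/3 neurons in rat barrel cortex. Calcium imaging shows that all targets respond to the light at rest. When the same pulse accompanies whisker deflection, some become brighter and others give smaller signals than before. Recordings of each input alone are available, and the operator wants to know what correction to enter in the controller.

Avoid entering one correction for the whole array. The likely cause is inhibition recruited by touch, whose net effect depends on tuning. Neurons strongly driven by the deflection should deliver roughly their light response plus their touch response. Compensating them for an assumed loss would overdrive them.

First sort the targets on independent trials. Use ROC area between left and right deflections for preference, and twice the touch-versus-blank ROC area minus one for responsiveness.

Next, shuffle blank, light-only, touch-only and paired trials within a session. For each class, subtract the paired mean from the sum of the light-only and touch-only means. Enter that shortfall as the class's correction.

Until those measurements exist, enter zero for well-driven, contralateral-preferring cells and allow a loss of about 0.1 ΔF/F for untuned or ipsilateral-preferring cells. These are provisional mouse values, so confirm that the shortfall vanishes in your most responsive rat neurons. Repeat the calibration at each operating power, because it is unknown whether suppression removes a fixed amount or a fraction.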